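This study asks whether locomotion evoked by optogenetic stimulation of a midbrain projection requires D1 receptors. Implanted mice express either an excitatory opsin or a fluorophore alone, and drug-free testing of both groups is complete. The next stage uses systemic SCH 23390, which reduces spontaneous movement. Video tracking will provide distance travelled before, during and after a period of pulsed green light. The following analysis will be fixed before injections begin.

**Conditions.** Both groups will receive antagonist and vehicle, counterbalanced with a washout, at matched light power and previous exposure. Drugged fluorophore mice are essential, because the antagonist could alter responses to light delivery itself. Neither the completed testing nor light-off periods would detect that. Evidence for such changes is narrow and concerns another drug, so we will measure them here.

**Outcome.** Each session yields Δ, light-on minus baseline distance per minute. We will avoid percentages, which suppressed baselines inflate.

**Control check.** We will first compare fluorophore Δ between treatments, without pooling.

**Contrasts.** For each treatment, we will estimate S = mean Δ(opsin) − mean Δ(fluorophore), with a 95% confidence interval. Attenuation is S(drug) − S(vehicle), the group × drug × phase interaction, accounting for repeated measurements within mice. Pilot variability in this contrast will determine group sizes.

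**Decision rule.** We will report a surviving optogenetic effect only if the interval for S(drug) lies above zero. A rise within drugged opsin mice alone will not qualify. If both groups rise and the interval is wide, we will report dependence as unresolved.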